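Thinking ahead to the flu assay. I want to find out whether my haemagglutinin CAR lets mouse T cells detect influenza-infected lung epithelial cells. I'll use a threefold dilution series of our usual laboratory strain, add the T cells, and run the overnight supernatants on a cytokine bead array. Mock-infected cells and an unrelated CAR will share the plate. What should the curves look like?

I'd expect a working CAR to give rising curves over flat controls. But haemagglutinin covers the particles too, so I might get that picture from free virus. Mouse T cells with the M11 CAR against murine cytomegalovirus glycoprotein B do make cytokines in response to virions alone in vitro. For my CAR that's a risk to check, and neither of my controls would reveal it.

So I need wells with no epithelium. I'll give 50,000 T cells medium or purified virions at a multiplicity of 0.5–8 for 24 hours, comparing my CAR, the unrelated CAR and non-transduced cells. Anti-CD3 and anti-CD28 at 1 μg/mL will be the positive control. If only my CAR responds to virions, cell-free antigen is enough.

It could still recognise cells as well, and that needs its own evidence. I'll stain infected cells for surface haemagglutinin and measure their specific lysis. I'll describe the bead array curves as a response to infected cells, free virus or both, and base any claim of cell recognition on staining and lysis together.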